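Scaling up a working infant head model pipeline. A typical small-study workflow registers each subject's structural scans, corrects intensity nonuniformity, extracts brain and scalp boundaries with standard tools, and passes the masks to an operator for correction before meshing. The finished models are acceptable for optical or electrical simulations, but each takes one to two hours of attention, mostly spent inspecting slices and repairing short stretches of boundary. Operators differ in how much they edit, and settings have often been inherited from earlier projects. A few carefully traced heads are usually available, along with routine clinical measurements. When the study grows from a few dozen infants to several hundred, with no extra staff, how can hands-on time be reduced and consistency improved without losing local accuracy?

I would use the carefully traced heads to tune and test the automatic steps, then have operators review only flagged regions. First, log where editing time goes on ten cases. Recurring repairs often come from inherited adult settings, so sweep the bias correction scale, extraction threshold and surface smoothness, cropping the neck consistently.

Check the inputs too. In newborns, giving FSL Betsurf T2 as well as T1 can worsen local outer scalp errors, possibly because scalp contrast is poorer on T2. Try Otsu thresholding of the T1 with hole filling, compare it with T1-only Betsurf, and keep T2 for this step only if it helps.

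Score against held-out tracings using 95th percentile and maximum surface distances, since means and Dice overlap hide local defects. If tuning is insufficient, try infant SynthStrip for the brain, or multi-atlas label fusion with age-matched heads. Once you have 20 to 30 corrected cases, nnU-Net becomes a good option.

For production:

- Flag scalp and brain crossings, implausible tissue thickness, and disagreements of more than about 2 mm between methods.
- Compare model circumference with a tape measurement taken near the scan date, investigating differences above about 1 cm. This catches gross failures only.
- Give every head a two-minute check on a standard overlay sheet, including ears, fontanelles and skull base.
- Edit only errors exceeding a written tolerance, chosen by comparing simulations on edited and unedited heads.

Then freeze the settings, fully inspect a random tenth to learn what the flags miss, and have operators duplicate a few cases to check agreement. Ten to twenty minutes per head is a reasonable target. Keep every correction as future training data.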